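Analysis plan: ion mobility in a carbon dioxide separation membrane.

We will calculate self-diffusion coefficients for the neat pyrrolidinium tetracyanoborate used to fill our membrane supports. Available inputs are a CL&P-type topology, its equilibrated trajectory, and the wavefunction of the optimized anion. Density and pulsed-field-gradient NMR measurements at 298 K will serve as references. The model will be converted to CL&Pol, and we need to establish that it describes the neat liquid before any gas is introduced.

The electrostatic potential outside tetracyanoborate carries little information about the charges on its buried boron and carbons. This may explain why potential-fitted CHELPG charges can behave reasonably without polarization, yet cause anion aggregation and roughly four- to sevenfold slower diffusion with it. We will therefore use atomic dipole moment corrected Hirshfeld (ADCH) charges, which come directly from the electron density.

1. We will analyze the anion wavefunction in Multiwfn. The procedure calculates Hirshfeld charges, q_A = Z_A − ∫w_A ρ dr, from the nuclear charge Z_A, the electron density ρ, and the atom's share w_A of the superposed free-atom densities. It then represents each atomic dipole by nearby correction charges totaling zero. We will retain the corrected values.
2. Equivalent atoms will be averaged, with q_B + 4q_C + 4q_N = −1 and no charge scaling.
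3. The topology will be updated before Drude particles are generated, so that every core and its Drude total the ADCH value.
4. Lennard-Jones well depths will be scaled for cation–anion pairs alone. No run will start until the generated coefficients have been inspected, since extending the scaling to like ions can lower the density and inflate diffusion ten- to twentyfold.
5. A pilot trajectory will supply the density, the anion–anion radial distribution function, and diffusion coefficients, taken as one sixth of the long-time slope of mean squared displacement. Acceptance requires agreement with both reference measurements and no marked growth in close anion contacts over the nonpolarizable trajectory.

Clustering with sluggish motion will trigger a rerun in which only the anion charges differ. An underdense, overly mobile liquid will trigger an audit of the scaling.

The basis for this choice is narrow, covering phosphonium salts at 298 K, and the mechanism is unproven. We will therefore put a CHELPG version of our pyrrolidinium model through the same checks.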